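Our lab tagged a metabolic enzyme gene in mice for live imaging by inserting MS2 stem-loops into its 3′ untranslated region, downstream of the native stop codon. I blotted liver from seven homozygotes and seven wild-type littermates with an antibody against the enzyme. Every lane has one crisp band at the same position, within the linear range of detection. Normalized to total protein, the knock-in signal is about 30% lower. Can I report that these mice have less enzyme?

Yes, provided the difference holds up against variation between animals. Weak knock-in bands can mislead when a peptide tag is attached to the measured protein, since even a short one can cause smearing and poorer detection. With a cleavable peptide, you would compare digested and undigested samples of both genotypes and trust the digested ones. Your insertion lies beyond the stop codon, so only the RNA is tagged. Both genotypes make the same polypeptide, and their bands can be compared directly.

Subtract local background consistently, keep your total-protein normalization, and reduce any repeated lanes to a single average per mouse. Divide the homozygote mean by the littermate mean, then calculate a 95% confidence interval using mice as the replicates. Show all fourteen values beside the blot.

An interval entirely below one supports reporting less enzyme in knock-in liver. Insertions in untranslated regions can affect RNA stability or translation, so RT-qPCR would be a sensible next step if you also want to investigate the cause.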